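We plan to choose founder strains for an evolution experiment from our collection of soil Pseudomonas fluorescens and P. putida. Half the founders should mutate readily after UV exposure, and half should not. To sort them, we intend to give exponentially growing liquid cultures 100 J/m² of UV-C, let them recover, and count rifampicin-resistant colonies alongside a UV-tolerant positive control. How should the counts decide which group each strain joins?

**Assigning founders**

1. Calculate mutant frequency as resistant cells per ml divided by viable cells per ml. Divide by the unirradiated frequency to obtain induction, since strains differ in their backgrounds.
2. Put clear positives in the responsive group. A strong rise at 100 J/m² stands.
3. Leave weak and negative strains unassigned, even if the control worked. In these species, 100 J/m² understates or hides responses that reach severalfold to tens of times at 5 J/m², while tolerant controls keep responding. Sorting now could put mutable founders in both groups and undermine the entire comparison.
4. Retest those strains by splitting at least three independent cultures across 0, 5 and 100 J/m². Measure survival immediately and mutant frequency after overnight regrowth. Run controls with and without the error-prone polymerase Pol V at each dose to check the assay.
5. Move strains that respond at the low dose into the responsive group.
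6. If the controls work and a strain stays flat, remember that its best dose may lie elsewhere. Try a wider range before admitting it as an unresponsive founder.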